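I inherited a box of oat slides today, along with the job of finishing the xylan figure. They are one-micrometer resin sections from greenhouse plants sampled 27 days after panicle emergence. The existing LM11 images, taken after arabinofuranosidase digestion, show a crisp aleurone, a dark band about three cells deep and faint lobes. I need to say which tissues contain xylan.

These pictures form wherever antibody can reach the backbone, so my dark band may hold covered xylan. The enzyme removes arabinose but leaves acetyl groups, the likely remaining obstacle. Before writing anything, I'll swell neighboring sections in 2 M urea for 30 minutes, rinse, and pilot 0.1 M NaOH for 30–60 minutes at room temperature. Then I'll wash to neutral, block, label and image beside enzyme-only and buffer-only sections at one exposure. I expect the band to light up, and the figure will rest on the alkali slides.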